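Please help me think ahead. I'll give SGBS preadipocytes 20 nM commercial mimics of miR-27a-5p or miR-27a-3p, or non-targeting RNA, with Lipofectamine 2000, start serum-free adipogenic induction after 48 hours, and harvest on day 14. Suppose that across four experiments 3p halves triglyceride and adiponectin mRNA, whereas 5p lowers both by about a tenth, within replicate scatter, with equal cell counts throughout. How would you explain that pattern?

Your two mimics come from opposite arms of one hairpin, but they have different seed sequences and therefore largely different targets. The 3p strand has a well-established site in the PPARG 3′ UTR, and reducing PPARγ would lower both lipid storage and adiponectin. Equal cell counts argue against cell loss as the explanation.

You might wonder whether one mimic acts through the other strand, by passenger loading or feedback. Commercial mimics are generally designed to suppress passenger loading, and they bypass the precursor, so they do not generate the opposite natural strand by processing. For crossover to explain your result, the 3p mimic would have to deliver more 5p activity than 20 nM of the 5p mimic itself, which is implausible. A little crossover in the other direction could contribute to the 10% dip, but that is already within scatter.

The mimics will also fade before day 14. However, both should be active when induction starts, and early interference with the PPARγ and C/EBPα feedback loop can leave a lasting deficit. Fading could hide a late action of 5p, but it would not create the 3p effect.

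I would read this as strand-specific inhibition of adipogenesis by miR-27a-3p, most likely through repression of PPARγ early in differentiation, with 5p having little or no effect under these conditions. Lower PPARγ protein in the first few days of induction, together with a wild-type versus seed-site-mutant UTR reporter, would test that mechanism.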